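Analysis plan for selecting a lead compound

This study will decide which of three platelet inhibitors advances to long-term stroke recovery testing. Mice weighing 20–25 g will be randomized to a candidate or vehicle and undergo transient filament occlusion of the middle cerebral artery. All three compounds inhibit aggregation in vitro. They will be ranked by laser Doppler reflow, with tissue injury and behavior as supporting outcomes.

The ranking requires a platelet-dependent flow deficit in controls. Uncoated filaments can allow spontaneous recovery above 80%, crowding strong and weak candidates against the same ceiling. We will therefore use collagen-coated filaments, which are intended to provoke thrombosis that persists after removal and may limit recovery to roughly a third.

1. We will cut 6-0 nylon into lengths of about 20 mm, then heat-blunt, mark and disinfect them before coating, because heat and solvents may damage collagen.
2. Insertion ends will be dipped repeatedly in 1 mg/ml fibrillar collagen for aggregometry and air-dried to a target of about 5 µg each.
3. Load will be calculated as batch dry mass gain, measured by microbalance, divided by filament count. Dip number and coated length will then be fixed. We will remeasure tips, store filaments dry and use no heparin.
4. Relative flow will equal 100 × signal / preocclusion baseline. Occlusion must bring it below 20% and will last 60 minutes, followed by 60 minutes of recording.
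5. A vehicle-only pilot will compare diameter-matched coated and uncoated filaments. Ranking will proceed only if coating produces a sustained deficit. Near-complete recovery will trigger checks of collagen activity and load, while excessive mortality will prompt a lower load. Pilot variance will determine group size.
6. Failed occlusions and perforations will be excluded. Low reflow alone will never justify exclusion, since it is the endpoint.
7. Candidates will be ranked by their mean flow difference from vehicle at the end of recording, with confidence intervals. Benefits will be checked against swelling-corrected infarct volume and neurological scores at 48 hours.

The pilot is essential because the model rests on preliminary evidence from one laboratory. The deficit appears treatable, but cerebral thrombi have not been demonstrated directly, and its response to conventional antiplatelet drugs is unestablished.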